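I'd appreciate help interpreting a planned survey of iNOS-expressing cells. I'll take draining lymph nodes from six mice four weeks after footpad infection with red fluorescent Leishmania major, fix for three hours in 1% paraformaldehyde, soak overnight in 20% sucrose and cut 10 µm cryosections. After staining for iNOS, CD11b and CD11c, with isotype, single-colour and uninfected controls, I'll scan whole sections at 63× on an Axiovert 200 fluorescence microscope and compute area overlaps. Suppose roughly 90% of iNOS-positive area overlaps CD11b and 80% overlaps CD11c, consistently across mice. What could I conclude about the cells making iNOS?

Picture an iNOS-positive cell as you remove the node. It loses its blood supply, and formaldehyde reaches it over minutes to perhaps an hour or two, depending on depth. Substantially changing its iNOS or surface integrin content would take hours of active metabolism, so it should be fixed with much the same phenotype it had in the mouse. It then stays in place through the sucrose soak, and the mild fixation helps preserve its epitopes.

At sectioning, it could end up above a neighbour whose markers your widefield microscope would superimpose on its iNOS. However, an activated myeloid cell is roughly 10 to 20 µm across, so it fills much or all of the section's depth. Neighbouring processes and out-of-focus light will add some overlap, particularly in dense infiltrates. To overturn the reading, though, they would have to supply over 30 of your 80 percentage points of CD11c overlap. Modest inflation is much likelier, and you can check in your existing images that the marker outlines the iNOS-positive cell bodies.

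The cell's history matters when you name it. It probably arrived as a monocyte and gained CD11c and iNOS in the inflamed tissue. Both inflammatory dendritic cells and activated macrophages can carry these markers, so this limits the lineage label without undermining the phenotype.

You could conclude that iNOS in these nodes at four weeks lies predominantly in CD11b-positive, CD11c-positive myeloid cells, consistent with monocyte-derived inflammatory dendritic cells or macrophages. Since 90% and 80% refer to the same iNOS-positive area, roughly 70 to 80% of it must overlap both markers. Report these as area fractions rather than percentages of cells, and add markers such as Ly6C, CD64 and MHC II only if you want to define the population further.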